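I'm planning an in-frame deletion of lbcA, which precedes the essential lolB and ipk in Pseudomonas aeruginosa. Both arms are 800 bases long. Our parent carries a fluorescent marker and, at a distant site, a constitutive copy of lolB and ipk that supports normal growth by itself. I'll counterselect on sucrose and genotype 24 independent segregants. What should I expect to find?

People often fear that lopsided arms will favor a return to wild type, but yours are equal. The gene order is more striking, because cutting out one gene can also silence those behind it, and their loss is then mistaken for a need for the target. That may be why, in an ordinary parent, lbcA resists in-frame deletion and calls for a gentamicin cassette pointing the same way as the operon.

For a deletion to kill by that route, however, the cell must depend on the native operon for LolB and Ipk. Yours gets enough of both from the distant copy, so go ahead with the unmarked design. Ideally about half of the segregants should carry the deletion, or fewer if losing LbcA itself slows growth. Screen your 24 as planned, and confirm the junction and vector loss as usual.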